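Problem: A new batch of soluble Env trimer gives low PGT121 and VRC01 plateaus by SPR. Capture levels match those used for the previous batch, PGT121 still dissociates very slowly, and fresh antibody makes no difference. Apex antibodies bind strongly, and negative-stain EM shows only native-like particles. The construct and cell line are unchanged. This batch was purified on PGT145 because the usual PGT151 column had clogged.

The telling detail is the substitution of an apex column for an interface column. Each retains its own subset of glycoforms, and these can differ across the whole trimer. PGT145 material may consequently bind less antibody at the CD4 site and V3 glycans while being properly folded. Slow dissociation describes only the sites that became occupied, so it does not show that the batches are equivalent. Repeating the transfection with the same purification is unlikely to help.

To confirm the cause, pass equal shares of a single supernatant over PGT145, fresh PGT151 and the less selective 2G12. Apply the same size exclusion, match SPR capture, and titrate Fabs against all major epitope clusters. Occupancy equals (maximum Fab response / captured trimer response) × (trimer mass / Fab mass).

If the deficit follows the resin, return to PGT151 or use 2G12 for work on these epitopes. Site-specific glycan mass spectrometry can support the diagnosis. If all three eluates agree, investigate the original harvest instead. The expected pattern rests on a single genotype and may differ for yours.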